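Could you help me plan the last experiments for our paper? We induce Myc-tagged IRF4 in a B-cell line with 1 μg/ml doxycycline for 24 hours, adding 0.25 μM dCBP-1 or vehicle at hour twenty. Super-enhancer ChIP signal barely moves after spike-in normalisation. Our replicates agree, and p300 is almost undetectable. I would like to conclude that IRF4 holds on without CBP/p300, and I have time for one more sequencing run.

Save that run until you know how much tagged IRF4 each arm contains. Four hours of dCBP-1 can be enough to raise an inducible protein, so your flat result could come from more molecules each binding less well. None of your controls measures that. The precedent is just one cell line, but checking costs only a blot.

Repeat your exact schedule and quantify the Myc tag in nuclear extracts, staying within the linear detection range. Include degrader cultures at 0.2, 0.4, 0.6, 0.8 and 1 μg/ml doxycycline beside your usual vehicle culture.

If the two 1 μg/ml samples agree, your conclusion is reasonable for that four-hour period. Spend the run corroborating it with a catalytic inhibitor, again checking IRF4 levels.

If the degrader raises IRF4, pick the dose that brings it back to the vehicle level and sequence that comparison. Please don't just rescale the old data, as occupancy may not track concentration proportionally. Confirm equal IRF4 and CBP/p300 depletion in the batch you crosslink, and assess previously p300-rich and p300-poor regions separately. A fall at the rich regions would point to dependence.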